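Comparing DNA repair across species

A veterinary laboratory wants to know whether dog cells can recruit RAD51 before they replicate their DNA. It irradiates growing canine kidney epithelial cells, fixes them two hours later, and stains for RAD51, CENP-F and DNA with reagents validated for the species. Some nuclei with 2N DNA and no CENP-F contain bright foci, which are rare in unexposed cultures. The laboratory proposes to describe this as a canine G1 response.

The stains establish phase at fixation only. A cell irradiated in G2 or mitosis may divide and pass its damage to two G1 daughters, even within two hours of 10 Gy. The G2 checkpoint cannot be trusted to stop it. Because it had already finished replication, a short EdU label misses it, and neither shams nor repeats reveal its history. The essential control is therefore a parallel culture that cannot divide.

1. Set up sham and irradiated cultures, each with vehicle or nocodazole.
2. Titrate the drug, starting at 50 ng/mL, to the lowest concentration at which shams accumulate mitoses without anaphases or telophases.
3. Add it one hour before irradiation and maintain it, through any medium change, until fixation two hours afterward.
4. Remove early S cells from the count by keeping EdU present throughout and rejecting labeled nuclei. Reject mitotic and 4N cells too, since cells slipping out of arrest can resemble G1.
5. Score about 200 G1 nuclei per set in each of three experiments. Record the positive fraction and, for crowded foci, total focus area multiplied by mean focus intensity per nucleus.
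6. Subtract the matching sham from each irradiated value, separately for drug and vehicle.
7. Confirm that irradiated S/G2 cells still form RAD51 foci in the drug. Stain for RPA as well, because its absence from G1 nuclei argues against active resection.

A response abolished by the block probably came from cells damaged before division. One that persists supports recruitment within G1, without proving completed recombination, and a partial fall suggests both sources.

Evidence for this carry-over is narrow and indirect, coming from human fibroblasts, so either outcome is possible in dog cells. Live tracking can check for division directly. It should replace the block for long recoveries, because prolonged mitotic arrest itself damages DNA.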